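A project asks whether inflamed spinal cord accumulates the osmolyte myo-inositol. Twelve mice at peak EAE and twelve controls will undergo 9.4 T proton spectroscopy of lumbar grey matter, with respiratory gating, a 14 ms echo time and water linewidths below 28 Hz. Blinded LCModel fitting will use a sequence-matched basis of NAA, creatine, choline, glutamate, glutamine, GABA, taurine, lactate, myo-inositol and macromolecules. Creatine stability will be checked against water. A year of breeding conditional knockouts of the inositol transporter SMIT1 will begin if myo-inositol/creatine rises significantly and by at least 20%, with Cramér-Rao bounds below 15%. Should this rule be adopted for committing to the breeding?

LCModel explains a spectrum using only the components supplied to it, and the listed basis is essentially one for brain. There, glycine is usually scarce relative to myo-inositol, so omitting it causes a modest error. Lumbar grey matter is different: glycine is a major inhibitory transmitter and is several times more concentrated than in forebrain.

Glycine gives a singlet at about 3.55 ppm, between the strong myo-inositol multiplets near 3.52 and 3.61 ppm. At 9.4 T, a 28 Hz linewidth corresponds to 0.07 ppm, so acceptable spectra can still merge these signals. The 14 ms echo time preserves both. Myo-inositol's other resonances constrain the fit somewhat, but the one near 3.27 ppm overlaps taurine and choline, and the one near 4.06 ppm is weak. With no glycine component available, some glycine will probably be counted as myo-inositol.

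A constant contribution would merely dilute the percentage change. However, peak EAE disturbs spinal neurons and amino acid metabolism, so constancy cannot be assumed. A glycine increase could push a small myo-inositol rise past 20%, while a decrease could hide real accumulation. Cramér-Rao bounds offer no protection because they estimate precision assuming a correct model, and leaving out an overlapping component can actually tighten them.

Gating addresses motion, blinding addresses analyst bias, and the macromolecule component accounts for broad short-echo signals. The water comparison gives a useful check on creatine. None of these identifies the molecule responsible for a change at 3.55 ppm, and a year of SMIT1 breeding depends on that identity. Adding glycine to the basis would help, although at these linewidths the two estimates may remain strongly correlated.

The rule should not be adopted as written. Glycine should be included in the fit, and myo-inositol should be measured by a chromatographic assay in lumbar grey matter collected from the same mice immediately after scanning. Breeding should begin if that assay confirms a significant rise of at least 20%, and should be withheld otherwise.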